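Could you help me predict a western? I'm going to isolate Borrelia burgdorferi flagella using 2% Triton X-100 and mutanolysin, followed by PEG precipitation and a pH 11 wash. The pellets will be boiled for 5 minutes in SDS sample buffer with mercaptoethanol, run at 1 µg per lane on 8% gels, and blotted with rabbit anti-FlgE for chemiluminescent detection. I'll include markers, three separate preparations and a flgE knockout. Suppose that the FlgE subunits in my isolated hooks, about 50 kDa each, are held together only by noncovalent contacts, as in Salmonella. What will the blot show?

Let's follow one FlgE subunit through the preparation. Triton strips the membranes around it and mutanolysin cuts the peptidoglycan, but it stays packed among its neighbours in the hook and comes down with the flagella in PEG.

Then it meets pH 11, and we should ask whether that changes it. Alkali can loosen protein assemblies, but hooks are sturdy, and we would have to lose nearly all of them to lose a chemiluminescent signal. Alkali can also create covalent links such as lysinoalanine, although extensive nonspecific conversion generally takes heat or prolonged exposure. More decisively, your supposition is that the isolated hooks are noncovalent, so our subunit has come through the wash unlinked.

Next it spends five minutes boiling in SDS and mercaptoethanol. Could it cling to its neighbours anyway? A Salmonella-like hook comes apart under those conditions, so our subunit unfolds, takes on SDS and enters the gel alone, at a size that an 8% gel resolves well.

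We therefore expect one main band at about 50 kDa in all three preparations, absent from the knockout, with no substantial ladder or signal near the well. The knockout will yield little flagellar material, so we should load it by equivalent starting cell number. Real B. burgdorferi FlgE is known to form lysinoalanine cross-links, so your actual blot may well show a high molecular weight complex, but that would contradict the noncovalent supposition, which predicts the monomer.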